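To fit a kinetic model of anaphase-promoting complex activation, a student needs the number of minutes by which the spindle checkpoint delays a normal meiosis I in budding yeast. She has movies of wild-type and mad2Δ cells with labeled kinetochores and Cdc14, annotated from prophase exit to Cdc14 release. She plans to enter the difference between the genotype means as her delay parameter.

The parameter inherits everything inside the annotated interval. Write that interval as P + M − E. Here P runs from kinetochore reclustering to splitting, M runs from splitting to anaphase I, and E is how far Cdc14 release precedes anaphase. With each difference taken as wild type minus mutant,

estimated delay = ΔM + ΔP − ΔE.

Only ΔM belongs in the model. Because mad2Δ reaches metaphase slowly, ΔP is negative and lowers the estimate. Because mad2Δ, like mad1Δ, often releases Cdc14 before kinetochores even split, the last term can inflate it. Nothing guarantees that these errors cancel.

To remove E, film Rec8-GFP with Mtw1-tdTomato and call anaphase at the first abrupt, lasting fall in bulk Rec8, confirming that poleward separation accompanies it. To remove P, start metaphase at splitting and report the earlier interval separately. No established correction rescues the old annotations, since the within-cell offset between release and Rec8 loss is uncertain.

Then calculate ΔM using mad3Δ too, which lacks the checkpoint but preserves event order. Effects peculiar to mad2Δ should stay out of the checkpoint parameter.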